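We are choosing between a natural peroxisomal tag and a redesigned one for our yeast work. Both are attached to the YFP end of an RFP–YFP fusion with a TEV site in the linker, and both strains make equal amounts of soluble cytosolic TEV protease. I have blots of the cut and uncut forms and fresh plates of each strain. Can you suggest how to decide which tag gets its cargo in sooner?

Your cut band collects reporter cleaved before import and, probably, reporter cleaved afterward by protease carried inside with it. It can therefore conceal large differences between tags. Only early cleavage leaves RFP in the cytosol, so image live cells instead.

Locate peroxisomes by YFP, subtract background, and divide their mean RFP brightness by the cytosol's to obtain B. Estimate the imported fraction as Bv/(Bv + 1 − v), with peroxisomal volume share v ≈ 0.0085. The higher fraction marks the faster tag. Protease entry remains unproven, so check whether your uncut fractions fall below these estimates.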